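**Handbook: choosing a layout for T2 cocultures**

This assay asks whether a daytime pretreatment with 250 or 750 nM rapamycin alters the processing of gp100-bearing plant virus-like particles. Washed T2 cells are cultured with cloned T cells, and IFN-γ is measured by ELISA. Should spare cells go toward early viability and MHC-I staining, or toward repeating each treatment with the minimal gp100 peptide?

Choose the peptide wells.

1. Plan for less IFN-γ. Rapamycin lowers even the peptide response despite thorough washing, probably through general suppression, while early viability, uptake and MHC-I look normal.
2. Titrate both antigens to similar, subsaturating responses, because saturation can hide a fall.
3. Include peptide at every dose, since it reveals changes that require no processing.
4. Divide each response by its own vehicle value, so the two antigens can be compared directly.
5. Measure particle uptake, which also affects presentation. Pursue processing only if the ratios differ beyond what uptake explains.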